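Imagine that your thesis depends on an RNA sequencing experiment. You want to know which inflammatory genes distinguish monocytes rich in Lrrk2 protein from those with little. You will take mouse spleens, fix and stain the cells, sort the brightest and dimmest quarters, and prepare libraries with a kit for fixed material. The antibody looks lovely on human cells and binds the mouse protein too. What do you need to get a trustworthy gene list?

You need brightness to mean Lrrk2, and in an ordinary mouse it may not. Grow macrophages from a mouse and a person, and you should expect about five times less in the mouse cells. At that level, your entire histogram can sit on top of a knockout's. The sorter will still hand you a brightest quarter, but you may be sequencing the biggest or most autofluorescent cells. Shopping for clones adds no protein.

So, on day one, order the BAC transgenic that overexpresses normal mouse Lrrk2 from its own promoter, JAX 012466. That gets you to roughly human levels. Order knockouts alongside it, plus a few nontransgenic littermates.

Titrate on spleen for the best separation of transgenic from knockout monocytes. Your specific signal is the first median minus the second. Sort from transgenics only once that gap is clear, and set your gates against a knockout every time.

The evidence here is slim, so look at those littermates to see whether native protein is detectable in your hands. And remember that your gene list will describe overexpressing cells, which may behave differently.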